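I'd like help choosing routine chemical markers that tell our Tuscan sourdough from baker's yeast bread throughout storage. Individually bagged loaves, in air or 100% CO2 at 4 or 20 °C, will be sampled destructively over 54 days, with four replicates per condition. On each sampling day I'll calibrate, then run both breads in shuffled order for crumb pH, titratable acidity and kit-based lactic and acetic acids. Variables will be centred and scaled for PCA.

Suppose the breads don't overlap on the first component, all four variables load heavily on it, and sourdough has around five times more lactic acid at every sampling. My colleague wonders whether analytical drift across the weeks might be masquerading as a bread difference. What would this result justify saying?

You could say that these four measurements distinguish your sourdough from your baker's yeast bread throughout 54 days under the storage conditions tested, with lactic acid a strong choice for a single routine marker.

Drift could mimic a bread difference if the two breads were measured on different days or in separate blocks. Yours share each session and its calibration, in shuffled order, so a change of kit lot or electrode response affects both. It could shift one sampling day relative to another, but it would not repeatedly sort the loaves by bread type. Ordinary assay drift is also roughly a few percent to perhaps tens of percent, far short of a fivefold gap that reappears within every session.

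The loadings make chemical sense too. Lactic acid bacteria produce lactic and acetic acids, raising titratable acidity and lowering pH, so the first component is essentially an acidity axis, with pH loading opposite to the other three. For routine work, use lactic acid as the specific marker, and pH and titratable acidity as inexpensive supporting checks.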